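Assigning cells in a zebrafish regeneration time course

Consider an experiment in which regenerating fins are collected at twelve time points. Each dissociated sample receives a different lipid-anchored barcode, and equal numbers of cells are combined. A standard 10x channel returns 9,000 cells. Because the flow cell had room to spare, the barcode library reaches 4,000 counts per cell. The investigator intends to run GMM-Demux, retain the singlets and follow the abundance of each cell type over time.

The figure that deserves attention is 4,000 counts per cell, some forty times what most callers need. Surplus depth seems harmless because thresholds are fitted afresh to each dataset. Yet GMM-Demux and HTODemux can peak in accuracy and then deteriorate, rejecting a growing number of genuine singlets as doublets.

A possible, unproven reason is that deep counts make slight contamination resemble a second label. If each of K tags has an independent false-positive probability f, then 1 − (1 − f)^(K − 1) of singlets are misclassified. For twelve tags, even f = 1% would cost about a tenth of them.

A sound analysis has five stages.

1. Select a caller that tolerates depth, preferably deMULTIplex2 or CellBouncer's demux_tags. This choice matters most.

2. Predict the doublets from cell recovery. Allowing 0.8% per 1,000 cells gives D = 7.2%. With sample proportions p, the detectable part is D × (1 − Σp²), here 6.6%.

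3. Build a depth series by retaining 0.1%, 1%, 5%, 20% and 50% of tag reads, with three replicates apiece. Apply GMM-Demux and the preferred caller to the same cells at each level and at full depth. A doublet curve that keeps rising above the prediction indicates false calls. Evidence for the effect is slender, and this series shows whether it holds in fin tissue.

4. Audit the final calls for missed doublets and unnecessary losses. Other substitutes need particular scrutiny, as hashSolo and relaxed hashedDrops can admit doublets, whereas hashedDrops at its defaults can withhold labels from sound cells. Where samples are genetically distinguishable, measure precision and recall against the agreed calls of several genotype demultiplexers.

5. If GMM-Demux must be retained, reduce the counts or use a stricter threshold, and repeat the checks.

Further tag sequencing is best reserved for very sparse or noisy libraries, and it calls for a fresh depth series.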